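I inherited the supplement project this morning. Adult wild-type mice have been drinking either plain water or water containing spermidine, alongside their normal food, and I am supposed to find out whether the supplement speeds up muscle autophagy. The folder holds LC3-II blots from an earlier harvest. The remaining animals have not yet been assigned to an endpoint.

Those snapshots can't separate production from removal. I need each group's LC3-II with colchicine minus its LC3-II with vehicle, after two daily intraperitoneal doses of 0.4 mg/kg and harvest at 48 hours.

Fed mice generally respond, but reports conflict, so I'll first look for buildup in our fed, unsupplemented animals. If it's there, the food stays. Otherwise I could miss a supplement effect, so I'll seek approval for extra arms with a short, supervised fast during dosing. I'd also want those for induced flux, which is all they establish. Increasing colchicine is out, since 0.6 mg/kg risks deaths.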